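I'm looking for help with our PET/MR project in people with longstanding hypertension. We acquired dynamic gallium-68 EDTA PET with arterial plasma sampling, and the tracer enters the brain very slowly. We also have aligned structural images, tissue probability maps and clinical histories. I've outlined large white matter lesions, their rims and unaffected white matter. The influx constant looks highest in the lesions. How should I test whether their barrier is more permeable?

For a tracer that crosses this slowly, the Patlak slope Ki approximates permeability times vessel surface, just as in contrast MRI. A region can therefore take up more simply by having more vessel wall. Steps 4 and 5 matter most.

1. Clean the masks by excluding voxels with cerebrospinal fluid probability above 0.05. Check that the rims are thick enough for PET to resolve.
2. Fit region-averaged curves against the plasma input. Save Ki and the intercept, which approximates plasma volume (vp) for this tracer.
3. Compare both quantities across regions. Labs disagree on the direction of lesion vp, rim vp and rim leakage. Plot Ki against vp, looking for overlapping ranges, linearity and similar slopes.
4. Fit `mmrm(Ki ~ region + vp + us(region | id), data = d)` and the same model without vp.
5. Present regional vp, its coefficient and both sets of contrasts with confidence intervals. The unadjusted set describes leakage per tissue volume. An adjusted increase suggests greater permeability but cannot prove it. Losing the increase does not show an intact barrier, because lesions can have fewer, wider vessels whose plasma content overstates their surface.
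6. Separate vp into each person's mean and the regional departure from it, since these may relate differently to Ki. Add age, sex and vascular risk factors.
7. Calculate depth as d_cortex / (d_cortex + d_ventricle), using each voxel's distances to those structures. Cut unaffected white matter into three equal-volume bands and compare lesions with the matching band, because Ki and vp can both climb near the ventricles.
8. Refit with a model allowing backflux and a plasma term, equivalent to extended Tofts. If the coupling weakens, some may have come from fitting.

The evidence for this approach is limited and comes from MRI, so use these checks to judge it in your scans. Estimating permeability itself requires dividing Ki by an independent surface estimate, such as one from vessel architecture imaging.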